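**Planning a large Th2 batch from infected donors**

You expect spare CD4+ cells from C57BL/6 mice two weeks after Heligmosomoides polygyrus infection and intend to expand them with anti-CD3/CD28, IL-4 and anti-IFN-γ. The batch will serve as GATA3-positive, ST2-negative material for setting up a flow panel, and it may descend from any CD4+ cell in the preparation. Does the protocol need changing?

No change is needed. These reagents cause trouble when you want ST2+ tissue-resident-like Th2 cells from infection-primed donors, because they reduce that population's share and size. That goal calls for IL-2 and IL-33 without polarization. Your panel needs ST2-negative GATA3+ cells of any ancestry, which is exactly what the standard protocol expands strongly. Stimulate for three days with coated anti-CD3 (5 µg/mL), soluble anti-CD28 (2 µg/mL), IL-4 and anti-IFN-γ. Continue growing the cells in IL-2, confirm both markers on day five, and use the batch.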